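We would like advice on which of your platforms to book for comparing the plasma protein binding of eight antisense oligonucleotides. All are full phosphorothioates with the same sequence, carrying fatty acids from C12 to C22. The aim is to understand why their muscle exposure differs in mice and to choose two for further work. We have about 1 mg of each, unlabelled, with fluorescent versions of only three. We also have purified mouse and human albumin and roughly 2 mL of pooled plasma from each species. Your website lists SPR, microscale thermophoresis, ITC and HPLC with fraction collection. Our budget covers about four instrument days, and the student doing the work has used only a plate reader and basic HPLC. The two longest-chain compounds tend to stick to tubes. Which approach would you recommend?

I would book HPLC with fraction collection, using a size-exclusion column, and rank albumin affinity separately on your plate reader. That suits the student's experience and shows how each compound divides between albumin-sized proteins and lipoproteins, which purified albumin alone cannot tell you.

1. Before booking, set up competition fluorescence polarization, if your reader supports it. Use your least sticky fluorescent compound that binds well at 2 to 10 nM, with fatty-acid-free albumin near its Kd. Titrate all eight unlabelled compounds from about 10 nM to 30 µM against both albumins. Include wells without albumin to catch tracer association with micelles.
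2. Establish a hybridization ELISA for the fractions, because plasma overwhelms UV detection. One probe set should cover all eight, with a standard curve for each compound.
3. Use day one to check recovery and peak positions with the fluorescent compounds, blank plasma and albumin. Start with a Superdex 200 or Superose 6 10/300 column in PBS at 0.5 mL/min, collecting 0.5 mL fractions.
4. On days two and three, run all eight in mouse plasma at about 1 µM, or your in vivo concentration. Incubate for 30 minutes at 37 °C and inject 50 µL. Weak complexes dissociate on the column, so treat the profiles as comparative.
5. Spend day four on repeats and human plasma for the leading candidates.

Report the 60 to 80 kDa peak as albumin-sized, since scarcer proteins that bind the backbone tightly, possibly histidine-rich glycoprotein, can carry oligo there too. If you can get the unconjugated parent, run it alongside to see what the lipid adds. Naming the carrier would take selective depletion and add-back, which you don't need to choose two compounds.

Keep the two longest compounds concentrated in low-bind tubes, spike them directly into plasma, and collect into plates containing a little Tween 20. Check their total recovery.

If polarization is unavailable, give one day to thermophoresis using the same competition design. If the ELISA is impractical, staff-assisted SPR with immobilized albumin is the best label-free alternative, although sticky compounds can complicate it. I would skip ITC, as its high concentrations consume material and encourage aggregation.

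Choose your two by comparing these results with muscle exposure, since the tightest binder may not deliver best.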